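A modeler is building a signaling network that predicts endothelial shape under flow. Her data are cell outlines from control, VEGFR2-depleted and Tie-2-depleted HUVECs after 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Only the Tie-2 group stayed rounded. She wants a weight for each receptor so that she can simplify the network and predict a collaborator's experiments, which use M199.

Begin with what each number measures. An ellipse fitted to an outline gives elongation as major axis divided by minor axis. Cells in a channel share their treatment, so average over 500 cells from at least five fields into one channel value, E.

Each channel also has a medium, m. A receptor's weight therefore comes from the difference

D(m) = mean E(control, m) − mean E(knockdown, m).

One weight can serve both laboratories only if the interaction

I = D(M199) − D(EBM-2)

is near zero. Data from a single medium cannot estimate I.

For VEGFR2, expect a positive I. Depletion leaves elongation and alignment intact in EBM-2 with 2% serum but impairs them in M199, supplemented or not. Pruning VEGFR2 would therefore mispredict the collaborator's cells. Phosphorylation cannot substitute for D, because shear triggers it even in EBM-2. Tie-2 has a positive D in both media, making it the positive control.

She should measure both media at matched serum, shear and donor, fit E ~ donor + medium × knockdown, and repeat for the parallel and perpendicular fractions. With the mechanism unknown and the evidence narrow, each medium needs its own measured weights.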